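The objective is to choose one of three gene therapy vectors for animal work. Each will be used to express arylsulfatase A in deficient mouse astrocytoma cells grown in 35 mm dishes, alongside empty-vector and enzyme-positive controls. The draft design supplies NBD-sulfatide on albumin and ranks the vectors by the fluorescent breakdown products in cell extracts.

Albumin delivery is the weak link, giving these deficient cells only a quarter to a third of the label that FuGENE HD does. Each dish will instead receive 5 nmol NBD-sulfatide in 1.5 µL methanol, mixed with 1.5 µL FuGENE HD. After 6 hours of loading, a wash and an 18-hour chase, we will chromatograph lipids from both medium and cells. If these cultures release products as human fibroblasts do, extracts alone would miss much of the rescue. We will advance the vector yielding the most combined product above empty-vector background, provided galactosylceramide is present.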